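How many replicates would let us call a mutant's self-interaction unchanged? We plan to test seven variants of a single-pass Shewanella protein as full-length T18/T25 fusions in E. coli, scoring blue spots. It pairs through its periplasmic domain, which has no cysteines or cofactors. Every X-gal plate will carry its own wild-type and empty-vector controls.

Plate variation is what most people would fear, but your controls on each plate cover it.

The harder problem is inferring intact function from a downstream signal. If that signal levels off early, large losses barely move it. Cells stripped of nine-tenths of the receptor US28 keep about half their signalling, probably because a little receptor nearly saturates the pathway.

Your anchor could likewise keep enough fusions together for full colour. Full-length E. coli MreC can hide defects, possibly through crowding or bridging partners. For your protein this is only a suspicion, but replicates could merely repeat a false "unchanged".

Check by expressing the whole periplasmic region in the cytoplasm, with no tail, transmembrane helix or signal peptide. Put the tags where the anchor was and each mutation in both fusions. If wild type is strongly positive, compare both formats with, say, three independent transformants, and blot the negatives. A hidden defect should appear in the isolated domain. If the wild-type domain gives no signal, use full-length crosslinking instead.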